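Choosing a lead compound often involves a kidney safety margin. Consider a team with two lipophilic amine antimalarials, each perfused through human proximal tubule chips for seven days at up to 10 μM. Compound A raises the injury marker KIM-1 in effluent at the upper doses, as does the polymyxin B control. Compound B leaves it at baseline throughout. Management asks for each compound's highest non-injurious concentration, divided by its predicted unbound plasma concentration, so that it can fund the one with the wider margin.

The margin depends on its numerator, and compound B does not yet have one. Entering 10 μM assumes that any injury would have increased KIM-1 expression and shedding. Polymyxin B establishes this only for its own type of injury. The marker can sit at baseline at ten times a concentration that kills cells, so the margin could be overstated tenfold or more and the ranking reversed. The evidence is narrow and the miss rate unknown, so test both candidates as follows.

1. Measure viability in chips after the full seven days, at every dose and with both controls. Deliver 2 μM calcein AM, 4 μM ethidium homodimer-1 and 50 μM Hoechst 33342 for 20 minutes at 5 μL/min, followed by 10 minutes at 37 °C. Score three or more random regions per tubule as 100 × (nuclei − dead cells) / nuclei. Replicate by chip, sizing groups from chip variability. Short plate assays can make an injurious concentration look harmless.

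2. Determine what the cells received. Quantify parent and metabolites in inlet medium, effluent and lysates by LC–MS/MS, and estimate binding losses with an unseeded device. Lipophilic cations can vanish from effluent while concentrating in cells, and metabolites are evidence of uptake.

3. Examine sublethal effects by RNA sequencing of parallel chips, followed by suitable functional tests, such as cell cycle or matrix adhesion assays. Regard monolayer support as indirect, and distrust mechanisms that fail to track toxicity among related compounds.

4. Take the highest concentration below the onset of injury at which direct measures are negative and exposure is confirmed, preferably in several donors. Increased death disqualifies a dose whatever KIM-1 shows. Divide the delivered concentration by the predicted unbound plasma concentration.

Until then, tell management that B did not increase KIM-1 release at nominal doses and that its margin is undetermined. B may still prove the better compound, and injury in chips does not by itself establish harm in patients.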